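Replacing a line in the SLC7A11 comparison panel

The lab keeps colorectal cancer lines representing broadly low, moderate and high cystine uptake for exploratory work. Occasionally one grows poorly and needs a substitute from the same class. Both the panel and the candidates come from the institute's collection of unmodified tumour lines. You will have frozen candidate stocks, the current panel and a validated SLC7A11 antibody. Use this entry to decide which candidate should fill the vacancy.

Choose the candidate whose normalised SLC7A11 band is closest to that of the outgoing line. Band matching becomes unreliable when SLC7A11 is supplied from an expression construct, because the added protein tends to yield less uptake, probably through having to compete for SLC3A2. Every line here is unmodified, and among such lines abundance broadly follows uptake. A blot is therefore adequate for assigning a broad class.

1. Grow the candidates and the panel in the same medium, and harvest healthy cultures at similar density. Stress and nutrient supply can change SLC7A11 expression and blur the differences between lines. If the outgoing line is struggling, thaw an earlier vial.

2. Prepare all lysates with the same buffer and handling, then measure their protein concentrations. Recovery of membrane proteins depends on how samples are treated.

3. Load equal amounts of protein, placing the candidates on the same gel as the low, moderate and high panel members. This gives you a scale that shares the candidates' transfer and exposure.

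4. Stain the membrane for total protein, probe for SLC7A11, and image within the linear range. Saturation makes moderate and high lines look alike.

5. Subtract local background from each band and divide by that lane's total protein signal to correct for loading. Divide the result by the outgoing line's value, so that a ratio near one marks a close match.

6. Repeat with independently grown cultures, and take the candidate that stays nearest to one. If two are similar, prefer the one that grows more reliably, since small band differences do not resolve small differences in transport.

7. Confirm the chosen line's identity and mycoplasma status, then bank early-passage vials so that later users start from the same material. File the blots and record its class as estimated from protein abundance. The substitute can now join the panel.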